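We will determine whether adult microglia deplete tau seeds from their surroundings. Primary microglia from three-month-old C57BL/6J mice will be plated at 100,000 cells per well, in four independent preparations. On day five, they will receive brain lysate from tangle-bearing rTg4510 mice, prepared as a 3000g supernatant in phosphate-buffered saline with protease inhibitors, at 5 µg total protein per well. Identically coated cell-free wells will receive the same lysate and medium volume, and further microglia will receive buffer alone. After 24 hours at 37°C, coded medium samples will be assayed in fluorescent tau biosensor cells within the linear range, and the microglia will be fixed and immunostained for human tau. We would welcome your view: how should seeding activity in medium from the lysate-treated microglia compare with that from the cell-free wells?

Let's imagine we report depletion, the controls look fine, and we turn out to be wrong. What could have happened in the microglial wells that the other wells wouldn't reveal?

One possibility is that the lysate killed the cells. But 5 µg of protein is roughly 10 to 50 µg/mL in ordinary well volumes, a modest load for professional phagocytes, and a few microlitres of lysate would dilute the protease inhibitors considerably. To explain a marked loss of seeds, death would have to be extensive, and the remains would have to trap or destroy fairly resistant aggregates. Death is more likely to reduce uptake or return seeds to the medium. We would also see substantial cell loss when comparing the fixed wells with the buffer-only ones, so this is an unlikely hidden explanation.

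Another possibility is that microglia condition the medium in a way that suppresses the biosensor response while the seeds remain. Cell-free wells account for adsorption and spontaneous decay, but cannot show this. It would take substantial inhibition from just one day's conditioning, after dilution into the assay, so it is unlikely to dominate. We can check cheaply by spiking the same lysate into buffer-only microglial medium and cell-free medium just before assay.

Finally, seeds could stick to cell surfaces or be cut by secreted proteases. Both may contribute, but both still count as depletion by microglia. They limit what we can say about mechanism, and staining inside the cells would support uptake without proving degradation.

So we should expect lower seeding activity in medium from lysate-treated microglia than in medium from cell-free wells, probably a partial reduction, with human tau visible in the treated cells. Buffer-only medium should sit at background. The size of the reduction has to be measured, but the design supports reading it as microglial removal of seeds from their surroundings.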